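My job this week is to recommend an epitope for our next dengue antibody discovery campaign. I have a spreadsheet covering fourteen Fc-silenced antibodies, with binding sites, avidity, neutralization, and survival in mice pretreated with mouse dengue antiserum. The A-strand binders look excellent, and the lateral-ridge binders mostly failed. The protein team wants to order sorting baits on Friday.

A quick vote for the A strand would treat success against mouse antibodies as success against a patient's. Rescue seems to depend partly on outcompeting the enhancing serum, so the lateral-ridge binders might work against a human repertoire. Neutralization and avidity cannot settle this across epitopes.

Before we buy baits, I need sera from at least two people with primary infections of a nonchallenge serotype. I will find each serum's peak enhancing dilution on K562 cells, preincubate virus with it, add candidate and then cells, and read infection at 48 hours. Dividing the percentage infected with candidate by that with serum alone gives my predictor. Under about 0.5 at 1,000 ng/mL is encouraging, though only provisional.

Next I will pilot those sera in mice and retest the panel with nonbinding, known-protective, and nonimmune-serum controls. Those survival results will decide which epitopes we abandon. The evidence is slim, and human serum may just be more forgiving, so I will check consistency between donors. Friday's order should wait or cover both sites.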